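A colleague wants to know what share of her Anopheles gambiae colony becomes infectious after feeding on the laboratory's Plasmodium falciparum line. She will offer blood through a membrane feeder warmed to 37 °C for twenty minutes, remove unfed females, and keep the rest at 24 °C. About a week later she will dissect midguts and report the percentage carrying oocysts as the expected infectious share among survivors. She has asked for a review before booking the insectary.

The plan is sound. Oocyst counts can mislead when mosquitoes are kept above 28 °C. In a laboratory pairing of these species held at 30 °C from the blood meal onward, only about one in seven oocyst-positive survivors develops salivary gland sporozoites, so such conditions call for gland dissections too.

Here, 37 °C describes only a brief, ordinary feed. The parasites then develop at 24 °C, where nearly all oocyst-positive survivors become gland-positive. She should divide positive midguts by midguts examined and report that share as planned.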